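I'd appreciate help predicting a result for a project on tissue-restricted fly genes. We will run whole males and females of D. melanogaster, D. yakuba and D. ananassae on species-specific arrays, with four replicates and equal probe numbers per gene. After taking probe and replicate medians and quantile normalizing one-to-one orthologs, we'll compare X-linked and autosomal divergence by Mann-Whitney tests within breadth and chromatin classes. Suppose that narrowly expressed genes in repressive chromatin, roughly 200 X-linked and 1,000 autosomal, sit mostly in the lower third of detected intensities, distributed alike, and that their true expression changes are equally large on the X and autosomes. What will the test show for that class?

Let's follow a transcript from one of these genes. It is made in a small tissue of a fly that is then anaesthetised, sorted and frozen. During those minutes the fly may mount a stress response, and the species may respond differently. However, X-linked and autosomal transcripts share the same fly, the same wait and the same extraction. To bias our comparison, handling would have to shift a substantial share of the 200 X-linked genes differently from their autosomal counterparts, and brief collection gives us little reason to expect that.

Once the fly is homogenised, our transcript is diluted by RNA from every other tissue, and its labelled copy gives a dim spot. Background compresses real changes, while noise and differences between each species' probes add apparent ones. These effects could be large relative to the true divergence. But we have stipulated matching intensity distributions, equal probe numbers and equal true changes, so both groups are distorted alike. Each species also meets its own probes, which largely removes the mismatch penalty that faster X sequence evolution might otherwise impose.

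Could coming from a male's single X matter? Incomplete dosage compensation could lower the transcript's abundance, but any such effect is already included in the matched intensities, and a species difference in compensation would count as a true expression change, which we have set equal. Quantile normalization then treats equally bright genes the same way regardless of chromosome. The unequal group sizes affect power without biasing Mann-Whitney.

We should expect no significant X-autosome difference in this class, in either sex, apart from the usual 5% of tests at a 0.05 threshold. A randomly chosen X-linked gene should exceed an autosomal one in divergence about half the time, with a standard error of roughly two percentage points. The absolute divergence values will be noisy, which could hide a small real difference, but that noise will not create a faster-X effect here.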